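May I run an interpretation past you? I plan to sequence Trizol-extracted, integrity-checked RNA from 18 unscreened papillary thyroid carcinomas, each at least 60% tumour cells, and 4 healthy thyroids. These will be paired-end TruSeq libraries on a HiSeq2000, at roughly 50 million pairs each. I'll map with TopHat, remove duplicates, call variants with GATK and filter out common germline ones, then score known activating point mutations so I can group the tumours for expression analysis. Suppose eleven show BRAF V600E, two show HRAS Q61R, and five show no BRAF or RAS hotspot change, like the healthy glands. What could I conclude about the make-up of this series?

My first thought is whether the five negatives could be missed calls. At 60% tumour content, a clonal heterozygous mutation should appear in roughly 30% of reads or more, given comparable expression. Missing it would take very thin coverage, and 50 million pairs should usually give tens of reads or more at these hotspots. I'd confirm the local depth, especially for BRAF, but expect few misses.

Could filtering erase drivers? These hotspots have dbSNP entries, but they aren't common germline variants, and the thirteen positive calls show that those two changes survive.

Then I consider what resembling the healthy glands means. It applies only to the positions scored. Papillary carcinomas lacking these hotspots often carry RET, NTRK or other fusions, which point-mutation calling won't report, so the five may well have drivers and differ from one another.

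I'd conclude that the series is predominantly BRAF V600E (11 of 18, 61%), with a small HRAS Q61R group (2 of 18, 11%) and five hotspot-negative tumours (28%), an ordinary make-up for this cancer. I'd use those groups, label the last as BRAF/RAS hotspot-negative, and search the same paired reads for fusions before treating it as one biological class.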